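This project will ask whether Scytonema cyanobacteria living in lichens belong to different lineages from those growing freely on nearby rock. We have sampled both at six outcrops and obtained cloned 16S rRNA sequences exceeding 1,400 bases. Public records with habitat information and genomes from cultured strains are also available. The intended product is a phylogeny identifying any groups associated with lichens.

We will establish gene copy types before testing associations, because divergent copies within a strain can masquerade as separate lineages. Individual copies from complete genomes or cloned isolates will be aligned with our data. Differences that separate copies within strains and recur across strains will define the types. If each genome's copies cluster together, filtering will be omitted.

Otherwise, every clone and public record will be typed, and uncertain sequences withheld. The primary analysis will use the type with most references, with other plentiful types treated separately. Exclusions can approach a third in Endozoicomonas, but that may not transfer to Scytonema, so we will report ours by habitat.

After realignment with cyanobacterial outgroups, we will estimate parsimony, maximum-likelihood, and Bayesian phylogenies. Because as many as two-thirds or so of splits may still depend on the method, conclusions will rest on their strict consensus. Lichen-associated clades recurring across outcrops will carry most weight, although agreement cannot exclude a bias common to all three methods.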